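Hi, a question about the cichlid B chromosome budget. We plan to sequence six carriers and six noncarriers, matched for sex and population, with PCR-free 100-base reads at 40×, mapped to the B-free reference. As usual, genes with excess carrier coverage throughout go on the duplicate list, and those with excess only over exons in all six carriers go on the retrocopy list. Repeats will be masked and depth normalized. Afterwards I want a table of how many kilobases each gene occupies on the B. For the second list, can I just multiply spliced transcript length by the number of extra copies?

Multiplying by spliced length assumes that each extra copy really lacks introns and contains the whole transcript. What I actually have is the position where B-derived reads land on a reference without the B, so I need to consider the reads that fail to land.

At 40× diploid coverage, one extra copy adds about 20×, which is readily detectable. PCR-free libraries, normalization and matched noncarriers make GC bias or ordinary polymorphism unlikely explanations for a pattern shared by all six carriers. I accept that the extra exonic sequence is real.

A true retrocopy supplies exon reads and no intron reads. But an old genomic duplicate can look similar if its introns have accumulated enough substitutions, indels and transposons that their reads fail to map or fall in masked sequence, while conserved exons still align. A few percent divergence would not do this with 100-base reads, but I have no ages for these copies, and repeat-rich introns could be obscured even in young ones. Agreement among six carriers does not help, since they probably share the same B sequence.

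The difference could be large. A hypothetical gene with 2 kb of exons across 20 kb would be undercounted tenfold if its introns were present but invisible. Conversely, real retrocopies are often truncated at the 5′ end, and reads crossing their exon junctions may be clipped or lost, depressing copy estimates over short exons.

The planned reads can separate these cases. A retrocopy gives carrier-specific reads joining one exon directly to the next, whereas a genomic duplicate gives reads running from exons into intronic sequence, however diverged.

So I would not multiply across the whole second list, because that risks badly understating some genes. I would require exon–exon junction reads first, then multiply the transcript length actually covered by the copies per B, estimated from exon interiors as twice the fractional excess depth divided by the number of Bs. Genes without junction support would be listed with exonic kilobases as a minimum and their full span unresolved.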